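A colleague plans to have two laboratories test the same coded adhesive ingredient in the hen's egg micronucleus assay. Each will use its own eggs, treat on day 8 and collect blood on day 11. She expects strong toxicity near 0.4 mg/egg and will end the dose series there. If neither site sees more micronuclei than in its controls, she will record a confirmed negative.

Agreement between sites would show reproducibility, but both could reproduce the same miss. Day-8 treatment fails to detect benzo[a]pyrene even at strongly toxic doses, and it detects potassium dichromate unreliably. Both are tolerated in larger amounts on day 9, and both then increase micronuclei.

The plan needs a further stage for any negative with strong toxicity below about 1 mg/egg. Each site should establish a new range on day 9, moving up from its day-8 limit to the largest dose that keeps viability at 40% or more. It should then treat once on day 9 and compare coded day-11 slides with solvent controls. Three daily doses are no substitute, as they can add compound without aiding detection.

Is this certain to expose a hidden genotoxin? No. The gain has been shown just once for each of those compounds, in White Leghorn eggs. Eugenol, p-nitrophenol and resorcinol correctly stay negative, but the wider false-positive rate is unknown. Even so, day 8 has a known gap, so approve the plan only with the day-9 stage added.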